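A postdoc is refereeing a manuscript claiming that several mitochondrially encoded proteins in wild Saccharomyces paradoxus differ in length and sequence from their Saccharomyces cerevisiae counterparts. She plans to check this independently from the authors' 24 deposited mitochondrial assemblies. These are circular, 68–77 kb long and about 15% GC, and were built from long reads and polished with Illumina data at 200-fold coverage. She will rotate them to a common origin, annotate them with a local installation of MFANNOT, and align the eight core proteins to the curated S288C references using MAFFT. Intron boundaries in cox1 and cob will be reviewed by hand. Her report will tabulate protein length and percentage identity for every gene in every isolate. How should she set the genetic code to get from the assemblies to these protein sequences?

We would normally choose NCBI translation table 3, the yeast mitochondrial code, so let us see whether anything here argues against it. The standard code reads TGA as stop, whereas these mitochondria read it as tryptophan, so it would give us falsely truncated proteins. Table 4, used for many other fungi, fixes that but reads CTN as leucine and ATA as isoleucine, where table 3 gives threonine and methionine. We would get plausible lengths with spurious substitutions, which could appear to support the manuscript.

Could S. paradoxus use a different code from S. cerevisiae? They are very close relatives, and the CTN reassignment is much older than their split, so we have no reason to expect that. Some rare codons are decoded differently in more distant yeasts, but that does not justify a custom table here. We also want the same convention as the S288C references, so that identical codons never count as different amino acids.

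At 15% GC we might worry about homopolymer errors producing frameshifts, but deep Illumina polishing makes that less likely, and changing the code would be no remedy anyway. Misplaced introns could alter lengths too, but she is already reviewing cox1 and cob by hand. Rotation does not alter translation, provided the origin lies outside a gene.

Length also depends on where each gene begins, so we need to know whether the code setting moves the start. Table 3 makes ATA a methionine codon, and flanking DNA this rich in A and T will be full of it. If the annotator accepts an upstream, in-frame ATA as an initiator, we get a longer protein with no internal stop to warn us.

We cannot work out from the table how the program chooses. For that we rely on a small amount of experimental evidence about MFANNOT, which under table 3 does accept ATA and misplaces many starts, although ATA is not an established initiator in these mitochondria. Such extensions could recur across all 24 isolates and appear to confirm the manuscript. Under table 4 it avoids these starts, and because the two tables share their stop codons, we introduce no truncations.

She should therefore run MFANNOT with table 4 to define coordinates, join the reviewed exons, and translate them separately with table 3. MFANNOT's own proteins must be discarded, since they would misread CTN and ATA. Before tabulating a length difference, she should check in the alignment that it does not come from an overhang ahead of the conserved ATG. I am confident in this route, though it is specific to this program.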